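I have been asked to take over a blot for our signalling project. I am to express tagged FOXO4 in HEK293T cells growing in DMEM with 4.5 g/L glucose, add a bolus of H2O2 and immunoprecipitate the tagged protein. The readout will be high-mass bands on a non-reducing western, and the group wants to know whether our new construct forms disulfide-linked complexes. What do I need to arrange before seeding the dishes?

Culture glucose can decide whether peroxide-induced disulfide complexes show up on a blot. With p53 overexpressed in HEK293T cells, a bolus gives no clear complexes in high glucose, so for p53 I would culture in low glucose. My target is FOXO4, though, and its peroxide-induced disulfides are detectable in high glucose. I have no reason to change medium. I will seed in our usual DMEM, include untreated and diamide controls, block thiols before lysis and run each sample with and without reductant, scoring the reducible bands that peroxide adds.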